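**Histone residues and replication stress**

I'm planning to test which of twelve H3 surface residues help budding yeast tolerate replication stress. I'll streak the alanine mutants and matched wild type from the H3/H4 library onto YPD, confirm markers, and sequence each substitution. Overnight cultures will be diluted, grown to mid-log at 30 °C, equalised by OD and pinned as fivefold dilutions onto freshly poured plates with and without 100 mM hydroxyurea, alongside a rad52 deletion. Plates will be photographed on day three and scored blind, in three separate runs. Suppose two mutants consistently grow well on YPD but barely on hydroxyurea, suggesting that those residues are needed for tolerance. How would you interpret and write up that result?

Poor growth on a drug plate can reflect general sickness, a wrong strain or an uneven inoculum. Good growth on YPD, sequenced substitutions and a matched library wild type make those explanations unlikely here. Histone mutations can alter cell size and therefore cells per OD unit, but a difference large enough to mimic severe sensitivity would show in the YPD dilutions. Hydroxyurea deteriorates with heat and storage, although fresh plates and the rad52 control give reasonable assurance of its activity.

The harder question is what links the sensitivity to the residue. Sequencing shows that the substitution is present, but says nothing about the rest of the genome. Library strains pass through single colonies and repeated rounds of growth, during which an unrelated mutation, an extra chromosome or a change in ploidy can become fixed. Histone mutants may be especially prone to this, since chromatin affects genome stability. The matched wild type shares their original background but none of those later changes.

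Would the planned controls expose such a passenger? A checkpoint or repair defect could give exactly this pattern of healthy growth on YPD and little on hydroxyurea. Three runs would reproduce it faithfully, and further assays on the same stocks would inherit it. The substitutions may well be responsible, but showing that requires separating each allele from its stock's history and seeing whether the phenotype follows.

The result should be written up as two leads, stating only that these library strains are sensitive to 100 mM hydroxyurea. Before claiming that the residues are needed, remake both mutations by integration in a fresh strain verified as haploid, alongside a wild type made the same way, and pin several independent isolates with and without the drug. Consistent sensitivity would justify the attribution, while its disappearance would leave the claim unsupported.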